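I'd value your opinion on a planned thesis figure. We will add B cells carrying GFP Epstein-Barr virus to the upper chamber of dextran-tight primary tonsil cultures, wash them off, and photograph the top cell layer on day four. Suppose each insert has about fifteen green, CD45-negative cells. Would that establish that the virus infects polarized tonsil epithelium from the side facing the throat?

No, because in these cultures rare positives can sit on a sealed monolayer, and a photograph of the top layer scores them as members of it.

Replace the photographs with confocal stacks covering everything from the filter to above the highest cell, stained for nuclei, ZO-1 and CD45. Trace the sheet without viewing GFP. Then check each CD45-negative green cell in XZ and YZ: does it share the junctional belt, or lie above it with monolayer cells underneath? Express the first kind as a percentage of all integrated cells, keeping overlying and unclear cells apart.

Cells on top are probably unpolarized and might have been there all along. Yet airway cultures expel cells infected with rhinovirus or measles virus, so day-four position cannot settle their origin. Look for overlying cells on unexposed inserts, image earlier days and inspect apical washes.

Claim apical entry if the positives are integrated, or appear there before moving up or into the wash. Otherwise, present them as overlying infected cells and leave that claim out of the figure.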